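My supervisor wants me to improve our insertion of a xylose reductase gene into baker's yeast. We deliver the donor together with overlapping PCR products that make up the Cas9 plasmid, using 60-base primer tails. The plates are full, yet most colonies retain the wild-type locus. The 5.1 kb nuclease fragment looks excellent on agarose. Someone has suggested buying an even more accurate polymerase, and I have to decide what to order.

Mutations from a proofreading enzyme seem unlikely to disable Cas9 in most cells. I am more concerned that its fragment never enters the plasmid. Long products sometimes lack their terminal homology, a loss too small for agarose to show, and the marker and origin can join up regardless.

My order will therefore be short oligos, about 20 bases each, matching the first and last bases of every fragment. Unlike our tailed oligos, they cannot recreate an absent overlap. I will run them on diluted, purified fragments, with water as the negative control and a verified plasmid as the positive. If even the positive fails, the assay needs work.

A fragment that alone gives nothing gets remade from its starting template with a different polymerase, then rechecked. I would try PrimeSTAR GXL, despite its lower stated accuracy, before padding primers or splitting the cassette.

This diagnosis has only slender support, so I will also amplify across each plasmid junction in our wild-type colonies. Repeated absence of both junctions beside Cas9 would identify that piece as the one to replace.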